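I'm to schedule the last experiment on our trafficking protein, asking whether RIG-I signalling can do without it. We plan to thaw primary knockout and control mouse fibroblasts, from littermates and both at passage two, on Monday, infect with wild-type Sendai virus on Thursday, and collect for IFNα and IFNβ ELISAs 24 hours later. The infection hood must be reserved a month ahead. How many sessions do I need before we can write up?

Unequal ageing of primary cells would be the usual concern, but these are matched for litter and passage. What governs the calendar is that a general claim hangs on one kind of challenge, seen through one class of product. A supporting component may be invisible in that view, so an apparently final negative leaves the work unfinished.

Our challenge has a record of this. Wild-type Sendai draws normal interferon from fibroblasts without TRAF6, whose contribution shows with other stimuli. Its interferon antagonists might be why; neither the mechanism nor the frequency of such masking is known. With one week booked, I could end up writing off a protein that matters, or waiting a month for the hood.

Equal interferon from that infection won't establish dispensability, so I'll book for a wider test. Today I'll request established C- or V-deficient Sendai and Newcastle disease virus, and arrange in vitro-transcribed double-stranded RNA for transfection. The Sendai strains must run side by side at equal dose. Each run needs early harvests for IRF3 dimers, IκBα transcripts and the IRF7-dependent non-α4 IFNα transcripts, since the difference in those IFNα transcripts can reverse by 24 hours even while secreted IFNα stays lower. IL-6 joins the ELISAs to help cover NF-κB. I'll reserve three independent two-day runs, and a further block for rescue with whichever stimulus reveals a defect.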